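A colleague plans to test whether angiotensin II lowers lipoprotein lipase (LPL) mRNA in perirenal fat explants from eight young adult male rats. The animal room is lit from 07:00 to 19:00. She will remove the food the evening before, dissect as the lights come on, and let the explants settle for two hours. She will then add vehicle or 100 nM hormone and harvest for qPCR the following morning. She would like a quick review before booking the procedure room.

Leave the food in until euthanasia, and move the dissection to 13:00, six hours after lights-on. Angiotensin II lowers LPL mRNA in perirenal fat taken from fed male rats at that time, but not detectably in fat taken at lights-on or mid-dark. A 12-hour fast removes the response even at six hours. She needs both changes, since either her fast or her early start could make an active hormone look inactive.

If 13:00 is awkward, 19:00 also works for mRNA. Mid-morning is not an established alternative.

She should keep the two-hour preculture identical for every rat. Letting the tissue rest longer is no assured remedy, as it is unclear whether collection time still matters after about two days in culture.

Each rat's fat should be divided among vehicle, her 100 nM dose and a reference of 1 µM angiotensin II, with a common exposure of 12–24 hours. The reference far exceeds circulating levels, so it shows only that the explants can respond. She should keep other depots out of these wells, because the hormone raises LPL in inguinal subcutaneous fat.

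Should she need a different hour, she must check it first. She would collect from several fed rats at that hour and several at 13:00, preculture identically, and give each rat's explants vehicle or 1 µM hormone for 12 hours. She would then compare suppression directly between the times. Clear, similar suppression lets her keep her hour, while a better response at 13:00 means switching. If neither group responds, she should examine food access, depot, peptide and explant health before calling the hormone inactive. This comparison shows whether timing matters without explaining why.

Fasted or lights-on donors would be right if those states were her subject, with fed six-hour fat alongside. Her question is a general one, so she should book 13:00 and leave the hoppers full.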